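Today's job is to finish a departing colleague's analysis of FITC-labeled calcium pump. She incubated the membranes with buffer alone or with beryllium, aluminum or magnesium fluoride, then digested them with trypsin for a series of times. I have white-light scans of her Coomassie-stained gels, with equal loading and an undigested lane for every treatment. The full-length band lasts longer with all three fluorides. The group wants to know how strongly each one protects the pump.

Seeing FITC alongside aluminum fluoride makes me check the readout, because nonspecific quenching can masquerade as a conformational change when the dye's emission is measured. These bands were measured by Coomassie staining, which tracks protein however dim the label is. All three treatments therefore stay in.

I will subtract background, divide each full-length band by its undigested value, and fit the fraction remaining to exp(−kt), provided the decay looks exponential. Protection is k in buffer divided by k with the fluoride complex, and I will interpret aluminum just like the others.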